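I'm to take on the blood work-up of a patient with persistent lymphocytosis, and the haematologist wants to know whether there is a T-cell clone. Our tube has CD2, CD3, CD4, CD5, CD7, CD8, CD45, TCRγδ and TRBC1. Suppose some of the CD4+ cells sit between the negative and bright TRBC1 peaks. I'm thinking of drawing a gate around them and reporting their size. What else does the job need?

That gate would mislead me. TRBC1 staining alone commonly creates spurious dim subsets in benign and neoplastic samples, and cells selected for dimness inevitably look uniform. I need to define the population using other markers, then stain TRBC1 and TRBC2 together. Over 85% of either isoform indicates restriction.

Without TRBC2, an expert could still judge clonality from a single dim peak spanning a distinct, independently gated population. Short of that, I'll call the subset indeterminate and request TCR gene rearrangement testing if the clinical picture warrants it.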